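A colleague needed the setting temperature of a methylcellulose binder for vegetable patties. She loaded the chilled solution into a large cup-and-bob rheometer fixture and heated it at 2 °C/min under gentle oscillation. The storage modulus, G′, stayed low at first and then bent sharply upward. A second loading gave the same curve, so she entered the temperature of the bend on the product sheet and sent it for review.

Such curves pair the liquid's stiffness with a sensor's temperature, and both liquid and sensor lag behind the heater. Reading minus sample temperature is roughly heating rate × (sample lag time − sensor lag time). Although fast heating is usually expected to push a transition high, a trailing sensor can make it read low. Her duplicate would repeat either error.

She should run fresh portions at 0.2, 0.5, 1 and 2 °C/min, plot the bend temperature against rate, and accept only the slow range where it stops moving. The sensor explanation is untested and laboratories report mixed results, so she should check the offset with a thermocouple in her binder.

The label also needs attention. Associating chains can raise G′ before the solution gels or clouds, so the bend should provisionally be called a pre-gel onset. For the setting temperature, she should run frequency sweeps at fixed temperatures and find where tan δ, the loss modulus divided by G′, is independent of frequency.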